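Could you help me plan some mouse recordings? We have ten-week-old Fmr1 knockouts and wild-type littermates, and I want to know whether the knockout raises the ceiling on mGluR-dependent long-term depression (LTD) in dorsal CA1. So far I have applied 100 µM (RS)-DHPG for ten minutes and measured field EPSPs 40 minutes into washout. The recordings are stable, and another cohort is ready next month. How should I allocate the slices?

Spread them across concentrations. In adult rat CA1, 100 µM gives only about half-maximal LTD, with a dorsal EC50 near 120 µM. If mice are similar, a more sensitive knockout could show extra depression with an unchanged ceiling. The rat evidence is limited, so establish the curve in both genotypes.

1. Give separate slices vehicle or 10, 30, 100, 300, 1,000 or 3,000 µM, matching their position and cutting method. If you can afford only one concentration, choose 1 mM.
2. Before treatment and at 40 minutes, regress EPSP slope on fibre volley amplitude across stimulus strengths. LTD (%) is 100 × (1 − gradient after / gradient before).
3. Fit LTD = maximum × C^h / (EC50^h + C^h), with concentration C and a free Hill slope h. Compare maxima and EC50 values separately using extra sum-of-squares F tests.
4. Report a ceiling only if 1 and 3 mM agree and the fitted plateau is well constrained.

Millimolar selectivity is uncertain, so confirm that fibre volleys remain stable and that combined mGlu1 and mGlu5 antagonists prevent the depression.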